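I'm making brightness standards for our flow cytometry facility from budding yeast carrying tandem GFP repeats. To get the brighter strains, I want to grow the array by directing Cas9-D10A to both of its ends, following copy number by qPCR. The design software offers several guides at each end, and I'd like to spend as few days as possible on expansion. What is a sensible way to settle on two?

Most people would score guides singly and combine the winner from each end. At native CUP1, that can miss the fastest pair: two strong guides can be less than additive, while a moderate or nearly inactive partner can do better. Your synthetic array may behave differently, so check. In the finished GFP strain, test your best guide with the strongest opposite guide and with two weaker ones. Include single guides and a non-targeting control, and induce triplicates for three days. Keep the exact pair that gains the most copies per generation.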